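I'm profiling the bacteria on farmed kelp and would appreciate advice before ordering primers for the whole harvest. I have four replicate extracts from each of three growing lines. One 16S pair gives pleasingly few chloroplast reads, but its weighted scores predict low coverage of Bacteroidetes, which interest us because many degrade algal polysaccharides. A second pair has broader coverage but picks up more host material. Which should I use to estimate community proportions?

Most people would first drop the narrower pair, expecting it to undercount Bacteroidetes. That could discard your better option, and it might actually overcount them. Their read share depends on whether the lineages on your kelp amplify better or worse than everything around them, which coverage cannot tell you.

Start by adding ordinary mismatch counts to your weighted scores. They may reflect sequencing more closely, but the evidence is slim, so let your pilot decide.

Next, sequence your replicates with both pairs under the conditions planned for the harvest. Put most of your effort into qPCR on the same tubes of DNA, targeting Bacteroidetes, the other abundant groups, and total bacteria. Check standards, efficiencies, and melts, and make sure the total assay isn't counting kelp organelles.

After removing organelle reads, divide each group's read proportion by its qPCR proportion of total bacteria. A ratio consistently above 1 is as much a problem as one below it. Weigh that agreement alongside richness at equal depth, reproducibility, and host reads. If the choice hinges on a disagreement, test a mock community, because qPCR can be biased as well.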